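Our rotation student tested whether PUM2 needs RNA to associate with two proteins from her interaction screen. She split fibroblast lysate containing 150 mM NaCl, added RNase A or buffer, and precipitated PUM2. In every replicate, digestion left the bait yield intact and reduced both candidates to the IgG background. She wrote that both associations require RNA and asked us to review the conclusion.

Compare each candidate's signal per unit of bait between the digested and buffer-only samples. Both fall to background, so her conclusion stands and she can prepare the figure.

The case for repeating a digestion at 450 and 600 mM NaCl, with undigested controls at both, arises when a partner stays bound and might be tethered by RNA buried in a compact particle. Neither of hers stayed bound at 150 mM. The connecting RNA was evidently exposed, and her standard protocol has answered the question.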